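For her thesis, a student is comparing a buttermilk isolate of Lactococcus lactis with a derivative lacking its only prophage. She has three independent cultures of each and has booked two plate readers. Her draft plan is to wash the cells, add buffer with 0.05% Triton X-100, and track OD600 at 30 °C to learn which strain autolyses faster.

**1. What could her plan overlook?**

It could miss a membrane-dependent difference, because Triton permeabilizes both strains.

**2. Is leaving out Triton enough?**

It may not be, since lysis at 30 °C can be too weak to separate them.

**3. What should she run?**

She should split every culture across 30 and 37 °C, with and without Triton, treating detergent-free 37 °C as a main comparison. Within each condition, she should judge the strains' percentage OD loss against culture variation. Evidence for this pattern is narrow, so she should confirm any gap another day.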